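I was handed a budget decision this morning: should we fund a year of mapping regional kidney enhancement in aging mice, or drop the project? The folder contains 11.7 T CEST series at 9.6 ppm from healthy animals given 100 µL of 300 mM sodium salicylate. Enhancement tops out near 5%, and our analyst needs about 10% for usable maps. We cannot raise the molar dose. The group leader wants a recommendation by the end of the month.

My first impulse is to say no, since we have half the signal we need. But that treats sodium salicylate as the ceiling, which holds only if nothing else puts more salicylate in the kidney at the same dose.

Aspirin DL-lysine might. It shows nothing at this offset until deacetylated, yet esterases in blood and liver manage that within minutes. It also binds albumin less tightly, which could help delivery, although that is unproven. I can reasonably hope for a steeper rise and about threefold more contrast, enough to reverse my recommendation. Support for that factor is slim and doesn't extend to diseased kidneys, so I can't simply multiply our old numbers. I need a pilot that includes old mice.

First, I'll get tolerability confirmed, since the matching dose is roughly 240 mg/kg of aspirin. On each scan day, I'll make fresh 300 mM aspirin DL-lysine in sterile water (about 98 mg/mL), with equimolar sodium salicylate for the comparison animals.

Before injecting, I need a B0 map, unsaturated M0 references and baseline frames at ±9.6 ppm. I'll use a 3-second, 6 µT pulse and a 10-second repetition time. Then I'll give 100 µL by tail vein and switch between offsets for 60–70 minutes. A short scan would miss the peak at 30–40 minutes and make both compounds look useless.

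For each saturated frame Mz, I'll take ST = 1 − Mz(+9.6 ppm)/M0 and deduct the baseline average. I'll try a 20-image moving average against motion, trimming it if it smears the upslope. Muscle should barely change. T1 correction and a lysine-only control can wait until we make claims about mechanism.

I'll recommend funding if either compound is tolerated and reliably clears the analyst's threshold. The existing folder alone cannot justify cancellation.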